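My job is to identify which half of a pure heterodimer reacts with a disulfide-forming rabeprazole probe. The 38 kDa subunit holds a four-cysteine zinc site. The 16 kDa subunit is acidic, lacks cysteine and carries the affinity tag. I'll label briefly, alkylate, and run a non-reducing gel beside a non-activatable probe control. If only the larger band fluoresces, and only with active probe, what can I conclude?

I'm inferring where a label first attached from where it finishes, which fails whenever something else can pick it up. Wounded zebrafish muscle fibres can turn red, probably by absorbing fluorescent protein from killed precursor cells, and so pass for those cells' descendants.

With my probe, transfer needs a receiving thiol. A cysteine-bearing partner can take the disulfide and look like the target, which is why such complexes are labelled for just minutes with N-ethylmaleimide present. But my small subunit has no cysteine. It can neither accept the adduct nor have held it first. Exchange within the large subunit might dim the band, but couldn't change whose band it is.

That result would identify the 38 kDa subunit as the one that reacts. I'll label first and alkylate afterwards, as planned.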